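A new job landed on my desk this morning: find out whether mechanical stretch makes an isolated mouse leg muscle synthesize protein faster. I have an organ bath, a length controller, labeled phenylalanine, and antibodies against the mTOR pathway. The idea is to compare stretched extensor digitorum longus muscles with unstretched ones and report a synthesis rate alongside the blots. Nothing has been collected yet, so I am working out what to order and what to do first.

My instinct is to mix Krebs-Henseleit buffer, add glucose and 1× MEM amino acids, and treat a phospho-p70S6K increase as proof that everything works. That check could pass while my main measurement fails, because muscle in that buffer can signal after stretch without making detectably more protein.

So high-glucose DMEM goes at the top of the order. I will use it from preincubation through labeling, and for the blotted muscles too. Could I just add leucine to the buffer? I have no grounds to trust that, as it is unclear which part of DMEM matters.

After half an hour of equilibration, I will stretch intermittently by 15% for 90 minutes, refreshing the medium every 30 and labeling over the last 30. My rate is protein cpm per mg, divided by the product of medium cpm per nmol phenylalanine and labeling hours.

Only one lab's evidence lies behind this choice, so my first milestone is seeing incorporation rise in my own hands. Group sizes can follow from that. If only the blots respond, I will question the bath first.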